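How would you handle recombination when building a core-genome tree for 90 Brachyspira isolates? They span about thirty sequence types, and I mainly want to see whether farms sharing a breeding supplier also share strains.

I'd build one overall tree for context, then remove recombination separately within each lineage. Gubbins works best on close relatives, and your evidence for strain sharing will come from within sequence types anyway.

1. Confirm species by average nucleotide identity, and analyse different species separately.
2. Annotate with Bakta, make a core alignment with Panaroo, and run IQ-TREE with GTR+G and 1,000 ultrafast bootstraps. Treat deep branches cautiously.
3. For each cluster of about four or more isolates, map reads to a close reference with Snippy.
4. Run Gubbins on the full alignment, since it needs the spacing between SNPs, then count masked differences with snp-dists. For pairs and trios, compare directly and inspect for dense SNP blocks.
5. Test whether farms sharing a supplier have near-identical isolates more often than other farms, permuting supplier labels by farm. Count each strain once per farm.

ClonalFrameML is a good alternative if you need one corrected tree for a single species. If most sequence types have only one or two isolates, cgMLST with chewBBACA is simpler, and counts an imported gene as one change.

There is no universal SNP cutoff, so use within-farm diversity and sampling dates as your yardstick. Include isolates from the suppliers if possible, because shared geography or hauliers can produce the same pattern.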